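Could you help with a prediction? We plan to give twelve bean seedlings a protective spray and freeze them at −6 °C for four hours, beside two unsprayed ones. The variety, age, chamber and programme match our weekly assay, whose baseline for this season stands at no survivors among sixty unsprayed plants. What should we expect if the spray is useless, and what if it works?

With so few controls, you are relying on a background rate supplied in advance. If such a rate is set too low, the shortfall gets reported as an effect. That is the danger when a "lethal" frost rests on one published plant: natural survivors look like rescues.

Your rate, however, comes from sixty recent plants in the same setup, which puts the 95% upper limit on untreated survival near 5%.

Expect both controls to die. A useless spray should leave no survivors, or occasionally one, whereas five or six would be convincing even at that upper limit. Go ahead with your two controls, and report the season's counts alongside them.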